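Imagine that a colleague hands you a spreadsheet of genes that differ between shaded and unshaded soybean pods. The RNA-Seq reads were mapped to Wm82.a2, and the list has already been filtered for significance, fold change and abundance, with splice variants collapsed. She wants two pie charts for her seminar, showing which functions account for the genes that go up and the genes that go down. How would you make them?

Your first instinct is probably to sort by annotation and divide by list length. But consider that denominator. Dozens of Wm82.a2 genes are actually pieces of ribosomal DNA. When leftover rRNA differs between groups, they move as a block, and her filters can pass the whole block. A quarter or even a third of one pie could be a single signal, labeled as unknown or misleading functions.

So begin with sequences. Align her transcripts to nuclear and organellar rRNAs, mark matches of roughly 90% identity or more over 100 bases, and examine close calls. State each direction's total with and without them. Each slice is then 100 times the unmarked genes in that category, divided by all unmarked genes in that direction. Ribosomal proteins get their own slice, since those genes yield true messengers. If she has the counts, renormalize and retest without the marked models first.

Evidence on how often this happens is thin, so compare her libraries' rRNA read fractions. And don't announce that shade changes rRNA production. That takes an independent assay on unselected RNA.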